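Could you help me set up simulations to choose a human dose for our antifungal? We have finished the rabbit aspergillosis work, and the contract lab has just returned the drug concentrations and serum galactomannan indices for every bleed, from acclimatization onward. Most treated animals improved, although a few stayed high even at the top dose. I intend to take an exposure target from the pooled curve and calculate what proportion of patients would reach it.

Open the pre-inoculation results first, because your simulated dose will inherit any error in the target. Rabbits can carry a high galactomannan index without infection. Pooled with the rest, they pass for nonresponders and tend to push the target upward.

1. Have a colleague who cannot see treatment flag baseline positives, starting from a cutoff of 0.5 checked against uninfected animals.
2. Remove those animals' galactomannan data, retain their pharmacokinetics, and tabulate losses by group. Subtracting the starting value cannot recover changes hidden near assay saturation. Keep every rabbit that rose only after inoculation.
3. Using individual estimates from a linked pharmacokinetic-pharmacodynamic model, fit E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, exposure X, half-maximal exposure X50, and slope H. Refit with everyone to show the difference.
4. Benchmark the target against a licensed drug's effect at human exposures, then simulate.

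Little is known about how common this is, and your baselines may all be clean. If exclusions leave groups needing more rabbits, read their baselines before allocation and inoculation, and replace confirmed positives.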